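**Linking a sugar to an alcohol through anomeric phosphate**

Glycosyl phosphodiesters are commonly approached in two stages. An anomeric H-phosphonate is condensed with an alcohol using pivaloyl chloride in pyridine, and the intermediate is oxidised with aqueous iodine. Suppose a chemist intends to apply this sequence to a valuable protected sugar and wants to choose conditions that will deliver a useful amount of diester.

The choice of solvent deserves attention first, because pyridine is not always a bystander. The axial H-phosphonate of disiloxane-protected 4-azidoarabinose, on reaction with octanol, can give a major by-product in which pyridine occupies the anomeric position.

For this sugar and its near relatives, conduct both stages in 2,6-lutidine, a much poorer nucleophile. An octanol coupling takes 4 equivalents of alcohol and 4.5 of pivaloyl chloride in 2.4 mL of dry lutidine per 0.1 mmol of H-phosphonate. It needs one day, sometimes two, at room temperature and is followed by ³¹P NMR. Oxidation takes 1.5 equivalents of iodine in 50:1 lutidine/water for one hour at 0 °C. This arabinose typically affords 30–40% of diester.

Neither a yield benefit over pyridine nor adduct formation with other sugars is established. When using pyridine with a different sugar, seek the phosphorus-free N-glycosyl pyridinium cation by proton NMR or mass spectrometry. To choose between the bases, carry half of one batch to completion in each. Measure the diester before extraction by quantitative ³¹P NMR against an internal standard, and adopt whichever base gives more.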